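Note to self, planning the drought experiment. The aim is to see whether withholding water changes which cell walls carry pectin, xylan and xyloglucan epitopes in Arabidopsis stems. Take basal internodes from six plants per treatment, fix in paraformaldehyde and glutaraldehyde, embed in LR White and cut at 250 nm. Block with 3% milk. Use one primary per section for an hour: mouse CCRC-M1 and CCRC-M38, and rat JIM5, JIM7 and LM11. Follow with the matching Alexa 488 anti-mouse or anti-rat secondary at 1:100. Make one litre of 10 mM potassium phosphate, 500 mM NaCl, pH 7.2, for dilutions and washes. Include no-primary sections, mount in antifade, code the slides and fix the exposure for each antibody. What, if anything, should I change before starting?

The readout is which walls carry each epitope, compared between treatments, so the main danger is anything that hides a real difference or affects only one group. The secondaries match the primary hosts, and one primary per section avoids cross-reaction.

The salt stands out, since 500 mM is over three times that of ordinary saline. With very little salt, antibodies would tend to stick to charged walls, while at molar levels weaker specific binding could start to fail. Where failure begins, though, is a property of each antibody, and I have no basis for placing it above 500 mM for all five. So which error would cost more? Somewhat higher background in lower salt is visible and can be assessed. Lost specific binding looks just like a wall without the epitope, which is the result I am trying to score. That favours lower salt wherever tolerance is doubtful.

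General principles go no further than this. It took experimental testing to find that the CCRC antibodies work in 500 mM NaCl while the JIM and LM ones can become inconsistent. The support is limited, and 100 mM is a working value for them with no claim to be the optimum. Bright CCRC sections would therefore tell me nothing about the other three.

I would prepare two buffers, both 10 mM potassium phosphate at pH 7.2. CCRC-M1 and CCRC-M38 keep 29.2 g/L NaCl. JIM5, JIM7 and LM11 get 5.84 g/L, which is 100 mM, in every wash and dilution, including the secondary. My one check is to try those three on duplicate spare sections in each buffer before fixing exposures. I am fairly confident in the change, though unsure how large the benefit will be.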